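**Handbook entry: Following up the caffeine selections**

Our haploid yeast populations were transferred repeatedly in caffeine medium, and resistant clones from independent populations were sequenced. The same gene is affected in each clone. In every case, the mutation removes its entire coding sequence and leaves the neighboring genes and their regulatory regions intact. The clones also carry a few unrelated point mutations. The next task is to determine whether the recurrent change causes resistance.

Delete the gene in the ancestor and test that strain on caffeine. A deletion can mislead when it stands in for start losses, early stops or frameshifts, which leave sequence that may still supply some function. Those alleles need exact reconstruction, since deleting the gene can give the opposite phenotype. Here the evolved clones already lack the whole coding sequence, so an ordinary knockout tests the loss that was selected.

1. **Remove the coding sequence from the unevolved ancestor.** This separates loss of the gene from the other mutations acquired during passage. Spare the neighboring genes and their regulatory regions, as the evolved deletions do.

2. **Verify independent transformants and match any marker in the control.** Confirm both junctions and the absence of the coding sequence by PCR. These precautions keep a construction artifact from being read as resistance.

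3. **Spot tenfold dilutions of the ancestor, knockout and evolved clones side by side.** Use the original caffeine medium, because that is where the adaptation arose. Include plates without caffeine to reveal general growth differences.

4. **Compare the knockout with each evolved clone.** If they match under selection, conclude that loss of the gene is sufficient. There is no remaining coding sequence whose activity needs a separate test.

5. **Backcross an evolved clone and dissect tetrads.** Two resistant spores per tetrad indicate a single locus. Score the heterozygous diploid as well, to learn whether resistance is recessive.

6. **Sequence resistant and sensitive pools of about twenty spore clones each.** This checks the assignment independently of strain construction. A causal deletion should approach 100% frequency in the resistant pool and 0% in the sensitive pool, judged from coverage and junction reads. Unlinked passengers should stay near 50%.

7. **Return to the cross if the knockout falls short.** Other variants enriched among resistant spores are candidates for the remaining effect.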